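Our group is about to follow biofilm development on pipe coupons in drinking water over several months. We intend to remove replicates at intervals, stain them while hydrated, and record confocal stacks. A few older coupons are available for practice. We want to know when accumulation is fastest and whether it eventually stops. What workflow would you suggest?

The usual first move is to threshold the stacks and plot fluorescent volume against time. That works while clusters stain throughout. Bigger ones can appear as empty shells, even on a mostly bare surface, and the curve may flatten just when biomass is greatest.

Use your oldest practice coupons to raise dye concentration or staining time until interiors get no brighter, with sterile coupons as background controls. This remedy still needs validation, so build two checks into every sampling.

First, examine the largest clusters from the side, in XZ and YZ, because a projection can cover an unstained core with its bright cap.

Second, keep part of each coupon for independent measurement. Sonicate it in filtered, dechlorinated water for about three minutes, scrape and rinse it, and combine the liquids. Determine total cells, intact cells, and intracellular ATP, then scale each concentration by liquid volume over sampled area.

Should biovolume stall while shells appear and those measurements rise, read the timing of growth from counts and ATP. The images will still describe structure.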